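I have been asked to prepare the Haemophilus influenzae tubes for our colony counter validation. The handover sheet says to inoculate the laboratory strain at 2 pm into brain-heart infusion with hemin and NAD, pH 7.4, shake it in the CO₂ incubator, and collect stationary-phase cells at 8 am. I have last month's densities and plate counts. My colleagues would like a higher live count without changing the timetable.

The 18-hour wait stands out, because these cells spend its later hours in broth they have acidified. They grow well from pH 9.0, which could give me about four times the survivors of our usual recipe.

I will titrate autoclaved broth to pH 7.5, 8.5 and 9.0 with NaOH, filter it, add fresh supplements and seed it equally. Density includes dead cells, so I will plate at 8 am and keep whichever start gives the most CFU/ml. The evidence is narrow, so I will confirm the choice on three separate days.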